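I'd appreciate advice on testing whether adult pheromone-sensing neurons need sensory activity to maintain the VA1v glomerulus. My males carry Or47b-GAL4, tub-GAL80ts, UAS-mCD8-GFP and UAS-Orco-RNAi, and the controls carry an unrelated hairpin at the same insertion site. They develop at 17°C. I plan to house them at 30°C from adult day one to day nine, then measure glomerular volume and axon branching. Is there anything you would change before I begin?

I would run it on those dates. The thing to check in an adult silencing experiment with an anatomical endpoint is what the warmth switches on. When it is tetanus toxin light chain, strong expression in young flies can injure the very axons you hope to measure, and it pays to age the flies first and induce sparingly. You are quieting the neurons by depleting Orco, so that source of injury is absent. Eight days at 30°C is a reasonable RNAi schedule and allows time for existing protein to turn over.

Put both genotypes in the same incubator, with matched ages and numbers of males per vial. At the end of induction, confirm the knockdown by staining antennae for Orco or recording from the relevant sensilla. Dissect and stain the groups together, use identical imaging settings, and code the files before tracing. Compare unnormalized VA1v volumes and branching, counting each fly once. You can interpret a difference as an effect of the knockdown, with a second hairpin as the usual check on specificity.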